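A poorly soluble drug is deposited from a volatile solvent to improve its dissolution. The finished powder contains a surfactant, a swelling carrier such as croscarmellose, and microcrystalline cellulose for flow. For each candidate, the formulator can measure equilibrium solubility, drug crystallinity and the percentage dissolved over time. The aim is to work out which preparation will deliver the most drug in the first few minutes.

Most people would dry everything together and select the most soluble, least crystalline product. Consider, though, what generates a dissolution curve. Approximately, rate = kA(Cs − C), where k describes transport, A is wetted drug area, Cs is solubility and C is bulk concentration.

Solubility and crystallinity mainly inform Cs. Drying with cellulose may also alter kA, perhaps by spreading drug out or enclosing it in aggregates. Release can therefore rise or fall relative to a dry blend, however favourable Cs looks.

It follows that processing order must be varied at fixed composition. First knead the drug and surfactant solution into about 2.5 parts croscarmellose per part of drug, dry, sieve, and add the cellulose last. Then make an identical formulation with cellulose present during drying, matching the sieve fraction. Compare both with a dry blend at ten minutes.

Adding cellulose last can approximately double early release where further surfactant fails. That benefit is supported only for ezetimibe, the mechanism is unproven, and laboratories report conflicting rankings, so measure yours.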